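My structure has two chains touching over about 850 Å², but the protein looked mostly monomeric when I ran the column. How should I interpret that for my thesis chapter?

I'd describe it as mostly monomeric under the conditions tested, with an interface that is probably crystal packing but could reflect weak or slow dimerization. An area of 850 Å² is ambiguous, since large packing contacts and weak biological interfaces overlap there. Check whether that is per chain, as PISA reports it, or the total buried, because 425 Å² per chain would strongly favour packing.

The column can't exclude a weak dimer, because it dilutes the protein to micromolar levels, whereas the crystal holds it at tens of millimolar. Elution also depends on shape.

Run PISA and EPPIC, and see whether the interface is conserved, has a hydrophobic core and twofold symmetry, and recurs in other crystal forms or homologues. Recurrence is especially persuasive, while a contact made through a tag or crystallization additive suggests packing.

The quickest experiment is to rerun the column at three concentrations spanning about a hundredfold, ideally with MALS. Earlier elution or rising mass at higher loading suggests self-association. If your trace had a small, separate dimer peak, any exchange is slow, and a run on fresh protein may understate the dimer. To check, keep some at several mg/mL at 4 °C and rerun it daily for at least three days to see whether that peak grows. If your argument depends on a dimer, follow up with analytical ultracentrifugation and an interface mutant.

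Otherwise, you could write: "The two chains share an interface of approximately 850 Å². As the protein eluted predominantly as a monomer, this probably represents a crystal contact, although self-association at higher concentrations or over longer times cannot be excluded."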